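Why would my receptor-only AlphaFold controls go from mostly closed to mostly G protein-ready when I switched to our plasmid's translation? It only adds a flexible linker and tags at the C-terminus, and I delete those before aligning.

The linker or tags are probably standing in for the G protein. AlphaFold can fold a flexible C-terminal extension back into the cytoplasmic cavity, where it mimics the G alpha C-terminal helix and holds TM6 outward. Deleting those residues before alignment removes the evidence but leaves the receptor open.

Look at the untouched files with all residues visible, including those with low pLDDT. Check whether anything sits between TM3, TM5 and TM6, near position 3.50, in the open models but not the closed ones. It could also be the native tail, repositioned by the extension.

If the cavity is empty, the next suspect is that the longer query changed the sequence alignment or template hits. Rerun the tagged sequence using the original templates and alignment, padded with gaps over the extension. If it closes again, the search was responsible. Use the same settings and five to ten seeds for each construct, and compare cytoplasmic TM3 to TM6 distances, since a handful of models can give misleading proportions.

For your controls, remove the linker and tags before prediction. If the native tail also enters the cavity, trim to just beyond helix 8 and use the same boundaries in the G protein runs. This result alone is no reason to redesign the plasmid, as it doesn't show that the tags activate the receptor in cells.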